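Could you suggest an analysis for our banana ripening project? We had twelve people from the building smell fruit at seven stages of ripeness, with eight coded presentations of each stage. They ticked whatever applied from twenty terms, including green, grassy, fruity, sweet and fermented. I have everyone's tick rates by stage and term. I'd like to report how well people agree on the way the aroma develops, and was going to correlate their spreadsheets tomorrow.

Someone moving from "green" to "fruity" and someone moving from "grassy" to "sweet" may notice exactly the same transition. Correlating their spreadsheets misses this, even after removing each term's average, because different columns are changing.

Work inside each person's sheet first. For stages a and b, calculate d = √Σ(pₐ − pᵦ)², summing over the twenty terms, where p is the tick rate. Seven stages give 21 distances. Correlate these lists for every pair of people and report the mean r. That measures agreement about which stages smell alike, whatever each person calls them.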